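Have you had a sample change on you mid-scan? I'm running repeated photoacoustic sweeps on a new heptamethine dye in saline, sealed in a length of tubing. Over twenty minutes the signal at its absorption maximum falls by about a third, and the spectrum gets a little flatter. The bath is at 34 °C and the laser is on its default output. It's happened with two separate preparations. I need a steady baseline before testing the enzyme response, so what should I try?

My best bet is photobleaching. Heptamethines bleach readily under repeated nanosecond pulses, and a sealed tube keeps much the same dye in the beam. Load a fresh sample, cut the pulse energy to about a quarter, and replace full sweeps with three to five wavelengths, shuttering the laser between readings.

The next candidate is aggregation or sticking to the tubing, both of which saline encourages and either of which can flatten the spectrum. Dilute from a DMSO stock just before use, aim for 5 to 10 µM if the signal allows, and include 1 to 5 percent DMSO or 0.01 to 0.05 percent Tween 20, provided your enzyme tolerates it. Avoid albumin, which can shift the spectrum and shield the dye from the enzyme. Less likely, the dye is degrading at 34 °C, in which case try 25 °C and a proper assay buffer, since saline doesn't hold its pH.

To separate these, fill two tubes and put both in the bath. Scan one continuously, and scan the other only at zero and twenty minutes, keeping it dark in between. If only the first fades, light is responsible. If both fade, compare the absorbance of recovered and fresh solution after diluting each equally in methanol, which breaks up aggregates. Full recovery points to aggregation, while a shortfall means degradation or dye left on the wall, which a methanol rinse of the tube should reveal.

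Warm up the laser, degas the bath, and mount a tube of dilute India ink alongside to catch any energy drift. I'd accept less than 5 percent change over the intended assay duration.

If you can't get there, run the enzyme reaction in a dark vial and scan a fresh aliquot at each time point, alongside a matched control without enzyme.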